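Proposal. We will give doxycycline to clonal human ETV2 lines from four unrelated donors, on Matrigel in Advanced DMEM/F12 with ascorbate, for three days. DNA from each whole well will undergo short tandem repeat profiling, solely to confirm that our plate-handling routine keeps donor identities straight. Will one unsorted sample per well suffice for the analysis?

Review. A medium adopted from other differentiation work can alter which cells end up in a well, and that misleads whenever a bulk measurement differs between cell types. This one contains insulin and, for reasons only partly understood, gives about 30% CD31+CD144+ cells with ETV2 alone. Dense cultures in plain, insulin-free DMEM/F12 give over 95%.

Your wells may therefore be quite mixed. However, converted and unconverted cells from one donor carry the same repeat alleles, so their proportions cannot change whose profile appears. One unsorted sample per well is enough. Keep the medium as proposed, extract DNA from the whole well, and match each profile to its donor's reference.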